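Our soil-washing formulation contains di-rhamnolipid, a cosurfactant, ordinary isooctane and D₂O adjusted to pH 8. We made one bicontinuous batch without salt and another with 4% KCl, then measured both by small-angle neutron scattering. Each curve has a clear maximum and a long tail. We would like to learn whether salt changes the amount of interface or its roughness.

These curves arise from differences in scattering length density. One oil-water step scatters as q⁻⁴, and blurring over a width t gives I = Kq⁻⁴exp(−q²t²). Thus, after subtracting a separately determined background, q⁴exp(q²t²)I must be constant beyond the peak.

Any additional signal E(q) changes that product to K + q⁴exp(q²t²)E(q). A routine fit absorbs the excess by lowering t and raising K, and hence S/V. Hydrated rhamnose heads probably supply such signal, although assigning it needs contrast variation. Without salt, a shoulder can cover the entire tail, so salt could falsely appear to remove much of the interface.

Plot the product for each batch, varying background and t plausibly. Never trim away a shoulder. Calculate S/V = πφ(1−φ)K/Q, treating Q = ∫q²I dq identically, with φ = oil/(oil + water) by volume. Compare it with 14φ(1−φ)/d, taking d from a Teubner–Strey peak fit. A large excess suggests bias.

Report apparent values where a plateau exists. Elsewhere, withhold them and compare the batches through d. The salted area cannot substitute for the salt-free one.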